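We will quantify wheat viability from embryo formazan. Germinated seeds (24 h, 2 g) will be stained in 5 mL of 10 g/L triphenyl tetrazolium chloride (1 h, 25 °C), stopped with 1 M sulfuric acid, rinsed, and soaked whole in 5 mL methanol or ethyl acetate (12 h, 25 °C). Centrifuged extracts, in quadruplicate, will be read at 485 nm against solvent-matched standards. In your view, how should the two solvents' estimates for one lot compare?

Both sets of seeds should make the same amount of formazan, so the comparison depends on recovery. The stain supplies 50 mg of TTC, against a formazan yield of roughly tenths of a milligram to a milligram. Reagent will not run out, and 5 mL of either solvent should hold most or all of that product once it reaches it.

Water is the tighter constraint. Two grams of germinated, rinsed seed carries roughly 0.6 to 0.9 g of it. Methanol mixes with all of this, giving about 85 to 90% methanol, which enters the tissue, disrupts membranes and still dissolves formazan. Ethyl acetate takes up only about 3% water, or roughly 0.15 g in 5 mL. It therefore saturates while most of the water remains in the seeds, leaving a wet barrier around the pigment.

That barrier changes the extraction rate. With a rough tissue diffusion coefficient of 10⁻¹⁰ m²/s, a dissolved molecule crosses 1 mm in about three hours, so twelve hours allows substantial extraction into methanol. With ethyl acetate, formazan must cross an aqueous phase in which it is barely soluble. Some solvent will enter and exposed radicles will release colour, but even a tenfold slowing would leave much of the deeper pigment behind. Grinding would remove this obstacle, whereas soaking whole seeds preserves it.

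Seed water also dilutes the methanol extract by roughly 10 to 15%. That works in the opposite direction, but is probably smaller than the recovery difference. Solvent-matched standards correct for optical response and cannot account for retained pigment.

Methanol should therefore give the higher estimate, with ethyl acetate understating the same lot's apparent viability, although methanol may also leave some formazan behind. The size of the gap needs measurement. The embryos should be crushed and re-extracted until colourless, with final extract volumes recorded, before either soak is treated as quantitative.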